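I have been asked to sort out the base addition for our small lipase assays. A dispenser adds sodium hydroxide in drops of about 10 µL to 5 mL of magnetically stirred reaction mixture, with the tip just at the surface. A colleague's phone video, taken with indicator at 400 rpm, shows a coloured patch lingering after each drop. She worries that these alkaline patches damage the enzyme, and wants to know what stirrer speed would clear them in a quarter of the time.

My reflex is to quadruple the speed, but mixing time need not scale inversely with rpm, and that answer ignores the tip. In a few millilitres, with adequate stirring, letting drops fall a few centimetres can mix them about five to eight times faster. Doubling the speed gives roughly three to five times. She might get what she wants by moving a clamp.

A drop carries little energy, but it lands at √(2gh), about 0.8 m/s from 3 cm. That probably takes it down into the circulation, whereas surface feed lingers on top. Under weak stirring the gain can vanish, so I have to vary both settings together.

1. I will cross heights of 0, 1.5 and 3 cm with 200, 400 and 800 rpm, clamping the tip and measuring from the liquid surface.
2. I will backlight her vessel inside a flat-sided water bath to reduce reflections.
3. I will fill it with 5 mL of unbuffered methyl red and thymol blue solution, acidify it, and add one drop holding equivalent base. Each setting gets at least four fresh runs, filmed at 240 frames per second.
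4. In one fixed image region, I will calculate the standard deviation of normalised green intensity for each frame. The average over the last ten frames is the fully mixed value, and mixing time is the time taken to get 95% of the way there.
5. I will judge differences against replicate scatter, which can amount to several seconds.

Then I need to measure lipase activity at the promising settings, because the quickest mixing may not suit the protein best. I will keep flow rate Q and bore d fixed, so that needle wall shear rate, 32Q/(πd³), stays constant too.

Those rough factors rest on one geometry and a surrogate liquid, and the explanation is unconfirmed. I won't promise them for her aqueous mixture until I have my own films, and repeated dosing will need its own check.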